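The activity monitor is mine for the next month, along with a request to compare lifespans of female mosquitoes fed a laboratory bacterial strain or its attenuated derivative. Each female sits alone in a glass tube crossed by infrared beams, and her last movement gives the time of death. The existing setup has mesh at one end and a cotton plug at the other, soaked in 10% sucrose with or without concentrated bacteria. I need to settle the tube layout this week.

The mesh end needs a water plug. As things stand, an exposed female has nothing clean to drink, so her last beam crossing will reflect water restriction along with infection. Sucrose controls won't warn me, because their food is also clean water.

I can't assume this cancels between strains. Water might buy the parent group only a few days and the attenuated group a week or two. Without it I could get the order right and still make a nearly harmless strain look damaging. Those magnitudes have thin support, and tube humidity could change them, so I'll keep the old layout as a comparison.

1. I'll put sterile water at the end opposite the sugar, including in control tubes, and check that no liquid creeps along the glass between them.
2. I'll replace water daily until the run ends and renew every sugar plug on the same timetable. Exposed females get no clean sugar, which would let them bypass the bacteria.
3. I'll assign females from one cohort to tubes with or without water for both strains and the control, mixing groups across boards. If channels allow only one condition, it will be the one with water.
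4. I'll keep spare tubes for all six groups, since water could lower the dose swallowed. Between 24 and 48 hours I'll plate about six guts from each on selective agar. I want at least four positives per exposed group and none in controls. Later counts will check for clearance.
5. I'll take median survival with water minus median survival without for each treatment, then model the strain-by-water interaction, accounting for board and cohort.

Continued excess mortality with water would argue against simple thirst. Longer life with unchanged gut loads would point toward water stress, while falling loads would leave reduced exposure or clearance possible. Each condition gets its own survival plot.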